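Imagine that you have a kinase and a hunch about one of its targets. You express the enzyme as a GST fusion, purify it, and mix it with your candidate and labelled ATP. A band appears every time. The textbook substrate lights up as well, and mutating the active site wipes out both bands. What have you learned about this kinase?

Most of you would announce a new substrate. But remember that your tube contains a fusion preparation, which can hit targets the kinase alone leaves untouched. Would your controls notice? The textbook substrate would still work, and the active-site mutant would still be blank.

So remove the GST, and run cleaved and mock-treated enzyme on both substrates, at equal molarity and in the linear range. Divide candidate signal by textbook signal. If that ratio holds, credit the kinase in vitro. If only the candidate disappears, its labelling depended on the tagged preparation. We don't know how often that happens, so check yours.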